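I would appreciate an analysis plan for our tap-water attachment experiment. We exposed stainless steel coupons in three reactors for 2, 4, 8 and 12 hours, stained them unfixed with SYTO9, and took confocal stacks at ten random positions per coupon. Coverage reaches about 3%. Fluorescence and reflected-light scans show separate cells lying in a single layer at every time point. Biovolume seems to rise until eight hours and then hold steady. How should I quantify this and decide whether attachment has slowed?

Ordinary voxel counting is suitable here. Biovolume can give a false plateau when cells pile into clusters that stain only on the outside, because growth in their interiors goes uncounted. Your cells lie separately in a single layer, even at twelve hours, so each one is directly exposed to the dye. You can go ahead with the stacks you have.

1. Confirm that laser power, detector gain and voxel size were the same throughout, and that each stack spans the whole cell layer.
2. Choose one thresholding rule that separates cells from the steel background, and apply it to every stack. Overlay a few masks on the raw images to confirm that they follow the cells.
3. Calculate biovolume per area as foreground voxels × voxel volume ÷ imaged area, and report it in µm³ per µm². Keep empty fields, since dropping them would inflate the early values.
4. Average the ten fields from each coupon to obtain one value per reactor at each time. The three reactors are your independent replicates.
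5. Plot each reactor's values against time, together with their mean.
6. Calculate the accumulation rate for each interval as the change in biovolume per area divided by the hours elapsed. Within each reactor, subtract the rate for four to eight hours from the rate for eight to twelve hours. Report the mean difference with its confidence interval.

If that interval lies below zero, conclude that net accumulation slowed. If the final rate is also close to zero with a narrow interval, describe the curve as having levelled off over the period sampled. A wide interval means that three reactors cannot settle the question. Use the term net accumulation in your report, because the images record the balance of cells arriving, dividing and leaving.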